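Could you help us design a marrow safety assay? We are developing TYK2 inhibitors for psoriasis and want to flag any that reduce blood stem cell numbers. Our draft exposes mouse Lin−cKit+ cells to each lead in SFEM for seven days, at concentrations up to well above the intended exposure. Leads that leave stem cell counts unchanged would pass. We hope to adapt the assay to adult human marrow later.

Add a low-inflammation culture before you pass any lead. TYK2 transmits type I interferon signals, and albumin-containing SFEM can conceal dependencies tied to basal interferon activity. Cells differentiate in it and release cytokines that may compensate, so even your top concentration could look harmless.

1. Prepare F-12 with 0.1% polyvinyl alcohol (PVA), insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO. Run it alongside SFEM, with compound and vehicle wells from every mouse.
2. Plate 100,000 cells/ml on fibronectin at 5% oxygen. Replace two-thirds of the medium, including compound, every two to three days.
3. Titrate in PVA, and include an APEX1 nuclease inhibitor, which should reduce growth in either medium.
4. Obtain absolute Lin−Sca-1+cKit+CD150+CD48− numbers. Interferon regulates Sca-1, so cross-check with EPCR+CD34− gating.
5. Compare log(compound/vehicle) between media within each mouse, and flag losses even if they occur only in PVA.

Masking is not established for your compounds or for human marrow, so run this comparison in each species. Measure unbound compound too, since albumin may lower exposure. A flag calls for follow-up in animals, because dormant stem cells may respond differently.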